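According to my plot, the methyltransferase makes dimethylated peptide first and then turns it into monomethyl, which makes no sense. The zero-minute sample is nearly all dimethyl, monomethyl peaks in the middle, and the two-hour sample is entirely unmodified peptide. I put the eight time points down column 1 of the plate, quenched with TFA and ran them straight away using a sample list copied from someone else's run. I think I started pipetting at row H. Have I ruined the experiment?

Almost certainly not. Your time course looks simply reversed. If you put time zero in H1 and the sample list ran from A1 to H1, the two-hour sample was labeled zero and vice versa. Read the other way, unmodified peptide gives way to monomethyl and then dimethyl, just as you would expect.

To confirm, open the sample list that actually ran and compare each file's well position with its time label. Since the list was copied, check all eight positions and the plate type. If the file labeled zero came from A1, that fits your memory of starting at H. Nearly complete dimethylation in a true zero-minute sample, followed by complete loss of the methyl groups, is not a credible alternative.

Then reassign the times, with H1 as the earliest and A1 as the latest, and replot. Do this well by well, because flipping the axis gives the wrong answer if your intervals were uneven. Leave the raw files as they are and record the correction in your notebook.

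You should see unmodified peptide falling steadily and dimethyl rising after a lag. You only need to repeat the experiment if the order remains ambiguous, although your next replicate will confirm it anyway. For that one, mark the time-zero well on the plate before you start.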